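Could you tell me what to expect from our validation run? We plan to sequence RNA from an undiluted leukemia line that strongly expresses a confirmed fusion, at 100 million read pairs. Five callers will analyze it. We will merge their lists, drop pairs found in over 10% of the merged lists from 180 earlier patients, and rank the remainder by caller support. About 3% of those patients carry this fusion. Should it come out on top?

Too few supporting reads would be most people's worry, but that is unlikely with strong expression at this depth.

What catches my attention is that you measure how common something is after forgetting who reported it. When several detectors feed one tally, the one with the most false alarms largely sets the totals. Anything that it habitually imagines looks like background, including on the occasions when it is really there.

Fusion callers differ enough for this to matter, with some listing dozens of pairs per sample and others over a thousand. If one of yours wrongly reports this pair in enough old samples, your 3% will appear as more than 10%. The fusion will then be deleted before ranking, even with five votes, and you might blame the library. So it could come first or be missing altogether, and the merged lists can't tell you which caller is responsible.

Keep each caller's identity, in both the old cases and the new run, and filter on agreement before frequency. Try two and three votes, tuning on confirmed positives, and don't demand all five. Count an earlier patient only when that many callers support the pair in one sample, and apply the 10% cutoff to that count. Calculate each caller's own frequency too. Where just one reports the pair often, discount its vote and review the others' evidence. The rebuilt table should put your fusion near 3%, but confirm that it survives with any exemption for known fusions switched off.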